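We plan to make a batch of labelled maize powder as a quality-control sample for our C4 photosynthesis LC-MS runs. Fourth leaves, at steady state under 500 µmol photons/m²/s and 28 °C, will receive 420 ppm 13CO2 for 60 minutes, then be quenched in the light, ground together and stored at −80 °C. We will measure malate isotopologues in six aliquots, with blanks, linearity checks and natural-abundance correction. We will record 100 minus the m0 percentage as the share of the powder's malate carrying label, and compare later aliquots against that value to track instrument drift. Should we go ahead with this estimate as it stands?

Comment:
The thing most likely to trip us up with maize malate is that much of it sits outside the C4 shuttle, in vacuoles and other slowly exchanging pools. After 60 minutes the photosynthetic pool should be heavily labelled while plenty of total malate remains m0. That would matter a great deal if we were estimating enrichment of the active pool or calculating flux. Our claim, though, concerns the share of all the malate in this powder that carries label. The slow pool belongs in that denominator, and 100 minus m0 counts exactly the molecules with at least one tracer carbon.

Could the number mislead us analytically? Natural carbon-13 puts a little over four percent of unlabelled malate outside m0, but we are correcting for that. Background malate would inflate m0, and detector saturation would flatten the largest peak, but the blanks and linearity checks address both. Incomplete labelling actually helps us here, since substantial signals in both unlabelled and labelled forms make a shift in their ratio easier to see.

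We might also worry that labelling varies along a blade and between plants, or changes during harvest. Quenching in the light limits the harvest effect, and grinding everything together turns the biological variation into one batch composition. Our six aliquots will show how uniform that mixture is and how much scatter to expect. They are technical replicates, which is what a reference material calls for.

Storage change could in principle masquerade as drift. Malate is stable in powder held at −80 °C, however, and modest losses would remove its isotopologues almost equally. By the same logic, the ratio will barely respond to a uniform fall in instrument sensitivity, but it will respond to distortion of labelled against unlabelled signal, which is the drift a labelled control is there to catch.

We are confident that the estimate means what we say it means, and we will go ahead with it as it stands.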